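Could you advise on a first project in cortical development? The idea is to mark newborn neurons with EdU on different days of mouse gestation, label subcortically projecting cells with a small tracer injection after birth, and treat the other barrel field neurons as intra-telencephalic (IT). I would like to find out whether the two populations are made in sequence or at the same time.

Trace both populations, and allow some neurons to have no class. Small subcortical injections and callosal tracing each miss essentially all E12.5-born neurons. Treating them as IT would assign an unsupported identity to your earliest cells and could distort the sequence.

Use one 50 mg/kg intraperitoneal EdU pulse per pregnancy, spanning E12.5 to at least E14.5. On postnatal day 5, fill the callosum with 0.5% fluorescent cholera toxin B subunit, 1.0 and 1.4 mm behind bregma and 0.5 mm lateral. Give 460 nl per site over 1.05–1.35 mm depth, at up to 9.2 nl per second. This works for identifying IT cells, though it isn't proven more accurate than your rule. Inject 27.6 nl of another color into the opposite capsule or peduncle, and analyze that side on day 10, rejecting poor fills.

For each tracer and layer, divide traced EdU-positive neurons per section on each date by their sum over dates. Expect overlap, with deep callosal births later overall. Judge the sequence from these cells alone, and mark the remainder unclassified.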